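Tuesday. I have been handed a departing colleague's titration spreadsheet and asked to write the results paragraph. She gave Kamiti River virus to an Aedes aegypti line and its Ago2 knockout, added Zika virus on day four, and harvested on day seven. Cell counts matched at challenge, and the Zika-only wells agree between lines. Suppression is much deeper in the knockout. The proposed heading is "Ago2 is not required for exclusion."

I should withhold that heading until viability proves comparable. Lacking RNA interference, the knockouts may have been dying from the first virus, which would suppress Zika even if genuine exclusion had vanished. Day-four counts cannot vouch for day seven, and Zika-only wells cannot reveal this harm.

I'll repeat the first infection alone, checking morphology and MTT through day seven, and take 100 × infected / mock for each line. Meanwhile, I'll write: "Cell damage is the leading untested explanation for the deeper suppression, and whether Ago2 is required remains unknown."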